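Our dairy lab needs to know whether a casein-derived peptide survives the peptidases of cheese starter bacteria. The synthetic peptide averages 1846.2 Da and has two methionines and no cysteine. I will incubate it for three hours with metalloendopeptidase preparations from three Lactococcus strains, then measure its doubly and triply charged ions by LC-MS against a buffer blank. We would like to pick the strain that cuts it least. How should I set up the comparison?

Compare the strains on the sum of unmodified and oxidized full-length peptide, measured in every sample. A methionine peptide can become almost half oxidized in a couple of hours with no bond in its backbone cut. Following just the original mass could make you reject your best strain. The buffer blank cannot be trusted to cancel this, because each preparation may bring a different amount of oxidation. That dependence is poorly documented, but your own samples will reveal it.

Begin by spiking each mixture with an internal standard that is stable in these preparations. Remove a baseline portion, add enzyme, and collect timed portions, quenching all of them 1:1 with 0.5 M EDTA. Give each preparation a known substrate in a separate tube so that an inactive batch cannot win.

Next, collect full spectra of the baseline and three-hour portions for each strain. Search for shorter peptides and for whole chains carrying extra oxygen. Your 2+ and 3+ ions lie at m/z 924.1 and 616.4 unmodified, 932.1 and 621.7 with one oxygen, and 940.1 and 627.1 with two. Record both ions for every form present throughout the series, and give each its own integration window, as sulfoxides generally come off the column sooner.

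Then add all those areas and divide by the standard's area. Divide this ratio by its baseline value and multiply by 100 to obtain the percentage left uncut. The addition presumes similar signal per mole. Should the total wander as oxidation grows, calibrate with purposely oxidized peptide and divide each area by its relative response.

Finally, fit rates only to totals that decrease, and attribute the decrease to peptidases when fragments build up. Otherwise, look for surface losses or another modification. Choose the active preparation that preserves the most full-length material. List its oxidized proportion as well, since escaping cleavage does not guarantee retained bioactivity.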